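A near-zero locking score is easily misread as a neuron's indifference to stimulation. When alternating current is applied to the cerebellum, many thalamic cells fire reliably at two moments half a cycle apart. Averaging their timing cancels one peak against the other.

A flat tissue measurement can mislead as well. A drug that slowly releases carbon monoxide may work in mice without detectably raising the gas in the target organ, probably because the natural supply swamps the addition. Both readouts lump together contributions that behave differently.

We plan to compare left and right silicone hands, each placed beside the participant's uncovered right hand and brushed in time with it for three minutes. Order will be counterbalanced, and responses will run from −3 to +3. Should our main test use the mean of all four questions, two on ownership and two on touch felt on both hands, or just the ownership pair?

A longer scale is attractive, but extra items can weaken a test if they do not respond to the manipulation. Ownership is the counterpart of the drug's contribution, and touch of the natural background. The items are not expected to oppose each other as the firing peaks do, so separating them is enough.

With the real hand visible, a wrong-sided hand lowers ownership yet can leave double touch nearly intact, although a small fall has not been excluded. The four-item mean could therefore miss a real effect of side. Use the ownership pair, as follows.

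1. Specify it as the primary outcome, with at least one question that does not mention left or right.
2. Plan on about 25 participants, and refine that number in a pilot.
3. Compare ownership between the hands with a paired t-test.
4. Report touch separately, and call it unchanged only if an equivalence test supports that.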